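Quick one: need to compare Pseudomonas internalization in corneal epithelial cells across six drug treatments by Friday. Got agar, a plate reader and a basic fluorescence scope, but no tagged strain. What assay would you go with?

I'd use a gentamicin protection assay, which needs no tag and gives counts the next day. It does require a susceptible strain, so check that overnight if you're unsure. Amikacin is the usual substitute.

Seed 24-well plates now to be confluent on the day, with triplicates for each drug and vehicle. Pretreat, infect with log-phase bacteria at an MOI of about 10 for two hours in antibiotic-free medium, and plate the inoculum. Wash three times with PBS, then add gentamicin at 200 µg/mL for 60 to 90 minutes. Wash again, lyse in 0.1 to 0.25% Triton X-100 for 10 to 15 minutes, and spot 10 µL drops of tenfold dilutions, from neat to 1:10,000. Growing them overnight at 30 °C helps keep colonies from merging. Express recovery as a percentage of input, then relative to vehicle.

Include a cell-free well of bacteria plus gentamicin to confirm killing, and lyse parallel wells before gentamicin to distinguish reduced attachment from reduced entry. Use the plate reader to check each drug's effect on bacterial growth by OD600 and on host viability by LDH release or resazurin, the latter in uninfected wells. Damaged cells detach or let gentamicin in, which looks just like blocked uptake.

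For the same reason, use an invasive strain such as PAO1 if you can, and inspect the monolayers before lysis. With a cytotoxic, ExoU-positive strain such as PA14, shorten the infection to about an hour and expect low recovery.

If resistance or toxicity gets in the way and you have an anti-Pseudomonas antibody, use inside/outside staining, with one color before permeabilization and another after. It is slower to score, so I'd keep it as the fallback. Either way, run all six drugs together, ideally on three separate days, with the last infection by Thursday.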